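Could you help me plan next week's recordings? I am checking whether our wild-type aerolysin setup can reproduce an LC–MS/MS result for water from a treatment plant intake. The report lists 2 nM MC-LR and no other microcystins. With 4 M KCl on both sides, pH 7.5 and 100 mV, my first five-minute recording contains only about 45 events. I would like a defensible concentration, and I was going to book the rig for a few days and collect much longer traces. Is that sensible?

Yes, longer recordings are what you need. Low counts can mislead when excess microcystin keeps aerolysin occupied with stepped, persistent blockades, as can happen with micromolar MC-LR or just 50 nM MC-LY or MC-LW. Your water contains only MC-LR at 2 nM, far below its 50 nM working level. An event every several seconds is reasonable there, so keep the sample undiluted and stay at 100 mV.

1. Pass the water through a 0.2 µm filter, dissolve solid KCl to 4 M and check that the pH is 7.5. Note the volume before and after adding salt. You do not need to preconcentrate.

2. Prepare a blank and MC-LR standards at 1, 2, 5 and 10 nM. Run each in cis under the same conditions as the sample.

3. Make the routine check that blockades have a single level and end at the open-pore baseline. Let the software accept events lasting up to 10 seconds.

4. Accumulate more than 500 events for the sample and for each standard, using at least three pores. At your present rate, the sample needs about an hour of usable trace. Allow roughly two hours for the lowest standard.

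5. Convert each event to 100 × (I₀ − I)/I₀, with I₀ the open current and I the blocked current. Fit these values with a Gaussian, expecting a peak within 40–60%, and fit dwell times with an exponential.

6. Fit an exponential to the inter-event times and take the reciprocal of its time constant as the frequency. Compare this with the blank, read the concentration from your calibration and correct for the volume added by the salt.

7. Finally, spike an aliquot with a few nanomolar MC-LR and confirm that the existing peak grows.

Evidence for agreement with LC–MS/MS in natural water is still thin, so report both values along with your variation between pores.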